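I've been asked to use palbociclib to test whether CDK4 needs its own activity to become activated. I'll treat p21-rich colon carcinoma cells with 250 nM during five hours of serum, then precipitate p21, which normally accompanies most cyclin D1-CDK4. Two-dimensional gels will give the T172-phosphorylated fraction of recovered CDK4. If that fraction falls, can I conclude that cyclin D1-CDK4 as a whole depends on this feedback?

Uneven loading is no threat, because the fraction is calculated within each gel. I'm less comfortable letting a subgroup represent the whole because it is the majority before treatment. If a perturbation changes who belongs to the subgroup, a signal can leave it without leaving the cell.

My subgroup is defined by p21, and any phosphorylated CDK4 lacking p21 goes out with the supernatant. I would overstate the loss, and claim a general requirement from a selected pool.

In fact, at a dose that suppresses cellular phospho-pRb, T172 phosphorylation and activity decline in p21 precipitates but hold up in cyclin D1 precipitates. The likely explanation is that the active complexes are now p21-free. My conclusion would have to be limited to p21-bound CDK4.

I'll confirm inhibition with phospho-T826 over total pRb, then split every lysate among p21, cyclin D1 and cyclin D3 antibodies. I'll record recovered amounts as well as fractions. I'll also precipitate cyclin D1 from p21-depleted lysate, where I should find the active kinase if it has redistributed.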